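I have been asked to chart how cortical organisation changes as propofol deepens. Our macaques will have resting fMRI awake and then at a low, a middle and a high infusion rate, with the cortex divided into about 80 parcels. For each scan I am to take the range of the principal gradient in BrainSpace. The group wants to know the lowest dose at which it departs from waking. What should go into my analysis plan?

I should draw the dose curve four times, all at alpha 0.5. One curve uses the MATLAB defaults, a normalized angle kernel keeping 10% of connections. The others use cosine at 10%, normalized angle at 50% and normalized angle at 90%.

The low end of the curve is why. In macaques parcellated this coarsely, the defaults pick up narrowing under deep propofol, but light propofol reaches significance with cosine or the denser graphs. With one curve, I could mistake a software choice for a dose threshold. Trying alpha at 0.1 or 0.9 would only return the same conclusions.

An earlier significant dose won't by itself make a setting more sensitive, since noise could tip a borderline test. I'll divide each awake-minus-dose difference by that setting's within-animal, scan-to-scan standard deviation. An alternative earns first place in our next protocol only if its effects are consistently larger, with the same sign, in scans with little motion and well-connected graphs.

For this project I'll register the defaults as primary and show all four curves, each with its own lowest significant dose.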